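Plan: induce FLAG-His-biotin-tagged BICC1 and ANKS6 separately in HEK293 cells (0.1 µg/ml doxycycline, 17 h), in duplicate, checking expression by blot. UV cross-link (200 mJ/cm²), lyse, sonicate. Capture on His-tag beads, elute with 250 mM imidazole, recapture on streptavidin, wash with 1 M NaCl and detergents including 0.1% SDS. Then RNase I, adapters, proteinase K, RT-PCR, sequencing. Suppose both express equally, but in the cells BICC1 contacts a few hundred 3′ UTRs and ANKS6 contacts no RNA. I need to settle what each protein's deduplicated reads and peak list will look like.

BICC1 should give a complex library, with deduplicated reads clustering into reproducible peaks in up to a few hundred 3′ UTRs. Weakly expressed targets may be missed. ANKS6 should give far fewer unique reads, mostly scattered fragments of abundant RNAs such as rRNA, and an empty or nearly empty reproducible peak list.

UV covalently joins RNA to protein only at direct contacts, so BICC1 carries its targets through purification, and RNase I trims them to fragments around the binding sites. ANKS6 carries none. Extra PCR cycles may raise its raw read count, but those copies collapse on deduplication.

Could RNA sticking to the tag, beads or overexpressed protein create false targets? It would have to survive His capture, elution, recapture on a different matrix, 1 M salt and SDS without a covalent link. Only traces will, and they should largely follow RNA abundance. Both proteins also share the tag, beads and expression level, so this background cannot generate hundreds of BICC1-only peaks. Call peaks found in both duplicates, using ANKS6 as the background comparison.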